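## Washing changes surface cell counts

When you count cells attached to a dissected tissue, washing can decide which cells you count. This happens with hemocytes on fixed Drosophila wing discs during cell competition. Unwashed discs carry widely varying numbers. After three or four gentle washes, wildtype discs lose most of their hemocytes, while discs with competing clones keep more. Skipping washes to avoid unequal loss leaves that retention unmeasured. Further washing depletes competing discs too. Results differ between labs, so check this in your own setup.

## Why competing discs keep more

Counts fall because washing removes hemocytes from the disc surface. Those on competing discs probably spread and grip more tightly. However, those discs may also start with more cells or shelter them in folds, so retention after fixation does not directly measure recruitment in life.

## Fixing, washing and checking

Fix for 30 minutes at room temperature in 4% paraformaldehyde with 0.05 M EGTA in PBS. Give three or four gentle 10-minute washes in PBS with 0.1% Tween-20. Expect this to clear most, but not all, control hemocytes.

Copy this protocol before varying it. A 20-minute fixation followed by seven vigorous washes leaves few hemocytes in either group. Force, shorter fixation and extra washes may each contribute.

To check, fix control and competing discs together. Use a fluorescent hemocyte reporter, because antibody staining adds washes. Count both groups after zero, four and ten gentle washes, and after four vigorous ones.

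- A competing-to-control ratio that rises with gentle washing supports unequal retention. Confirm it on fresh samples.
- A similar ratio throughout means washing is not creating the contrast.
- A gap lost only with vigorous washing implicates force.
- No gap anywhere, despite competing clones, means the effect does not reproduce in your setup.

## Beyond fixed wing discs

Competing eye discs also carry extra hemocytes after washing, but check their response to wash number first. Don't assume the wash effect carries over to live tissue, other fixatives, wounds or tumors.

## When routine or minimal washing is right

Three or four washes is not a required window. A 30-minute fixation and ten 10-minute washes on a rotator still reveal the large excess on discs with dMyc clones. If you want every attached hemocyte, including loose ones, wash loss is a bias and minimal washing is right.

## Choosing your washes

To compare retention, run the wash series before dropping washes or trusting a negative result. Then hold one protocol constant, and report unwashed counts beside washed ones.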